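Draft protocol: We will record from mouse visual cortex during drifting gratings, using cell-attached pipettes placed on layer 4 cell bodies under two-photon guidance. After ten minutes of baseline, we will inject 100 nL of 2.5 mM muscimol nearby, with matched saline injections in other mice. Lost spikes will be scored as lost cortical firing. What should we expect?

Comments: Injection might disturb the recording mechanically, but the saline group covers that.

The protocol also assigns everything a drug removes to its target, which fails if a second affected source enters the measurement. Streptomycin, for instance, blocks chloroplast protein synthesis yet also slows pigment removal by an enzyme made elsewhere, apparently indirectly.

On extracellular probes, that second source is thalamic axons, whose firing can drop about 80% under cortical muscimol. Reports conflict, so probe users should check for residual firing and a slow, widespread second peak, then silence the thalamus. Your pipette, however, sits on a visible cortical cell body, so the origin of its spikes is settled.

1. Record the baseline and inject as drafted.
2. Divide each cell's final rate by its baseline, and compare with saline.
3. Expect near silence where the drug reaches, and score the loss as cortical.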